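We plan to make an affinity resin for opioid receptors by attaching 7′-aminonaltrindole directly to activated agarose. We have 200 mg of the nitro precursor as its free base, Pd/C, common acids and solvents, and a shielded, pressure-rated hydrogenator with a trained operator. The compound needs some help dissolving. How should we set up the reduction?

**Best answer**

Most people would first ask about handling pressurised hydrogen, but your equipment and operator cover that.

I'd focus on running a reactive step just before an indiscriminate capture. Such steps can create unplanned variants, and any that retain the capture group get collected too. Sequencing libraries suffer this when primer-derived byproducts, possibly made by the enzyme hopping between templates, are recovered alongside real RNA tags.

Your capture group is the amine. An altered morphinan bearing it could join the resin permanently, so total loading would overstate the intended ligand.

As it happens, dissolving this substrate with the obvious acid, HCl, can give a monochlorinated amine during Pd/C hydrogenation. The chlorine is probably on the phenol ring, and how it gets there is unknown. Hydrogenate your free base in an acetic acid system instead. Confirm m/z 430.21 by positive-ion LC-MS, and don't presume that extra peaks mean over-reduction. A 3:1 pair at 464/466 indicates the +34 Da chloro compound, which must be removed before you add the beads.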